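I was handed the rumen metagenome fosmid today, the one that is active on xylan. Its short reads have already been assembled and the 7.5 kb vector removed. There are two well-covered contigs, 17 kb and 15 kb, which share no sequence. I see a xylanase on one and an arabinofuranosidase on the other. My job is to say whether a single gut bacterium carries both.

I should get long reads and assemble the entire circle, vector included, before pairing these enzymes. I might have two unrelated inserts and two backbones, which short reads would merge and trimming would then discard. My 32 kb total settles nothing, because 39.5 kb and 47 kb both package.

I need reads running right through each backbone into unique DNA on either side, plus a digest that agrees. If the contigs meet without vector, I can claim one source. If vector intervenes, I will classify each alone. Meanwhile, I am recording their linkage as unknown.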